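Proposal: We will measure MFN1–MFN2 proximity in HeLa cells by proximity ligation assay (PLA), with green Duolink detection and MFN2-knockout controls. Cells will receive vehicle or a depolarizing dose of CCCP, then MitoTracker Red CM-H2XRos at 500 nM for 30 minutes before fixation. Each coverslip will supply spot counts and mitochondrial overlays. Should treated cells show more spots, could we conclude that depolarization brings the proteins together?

Review: Most readers will ask about antibody specificity, but the knockout controls already address that.

My concern is that a label serving one measurement enters the specimen before another measurement is made. Such a label can alter the second readout, and if the groups absorb different amounts, identical handling need not produce identical errors.

Here the label is MitoTracker, whose uptake depends on membrane potential, the very thing CCCP changes. If cells holding more dye lose more spots, the vehicle group will be undercounted most, and CCCP will seem to promote an association that it has left untouched. That direction is only a suspicion, but the design cannot exclude it, so the conclusion would not follow.

This loading protocol can reduce PLA spot numbers. The evidence is limited, the cause is unknown, and there is no correction factor. Please seed two parallel sets of coverslips for each condition in every experiment. Keep the counting set and its negative controls free of MitoTracker, load only the localization set, and process them together. Count spots per nucleus in projections of whole-cell z-stacks from the dye-free set, and show location in single planes from the stained one, using an antibody counterstain such as TOMM20 for that set in the CCCP group, whose depolarized mitochondria will take up MitoTracker poorly. Check mitochondrial content as well. Since potential differs between your groups, measure it by immunofluorescence on additional coverslips, and if it changes, also report mean dye-free spots divided by mean content.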